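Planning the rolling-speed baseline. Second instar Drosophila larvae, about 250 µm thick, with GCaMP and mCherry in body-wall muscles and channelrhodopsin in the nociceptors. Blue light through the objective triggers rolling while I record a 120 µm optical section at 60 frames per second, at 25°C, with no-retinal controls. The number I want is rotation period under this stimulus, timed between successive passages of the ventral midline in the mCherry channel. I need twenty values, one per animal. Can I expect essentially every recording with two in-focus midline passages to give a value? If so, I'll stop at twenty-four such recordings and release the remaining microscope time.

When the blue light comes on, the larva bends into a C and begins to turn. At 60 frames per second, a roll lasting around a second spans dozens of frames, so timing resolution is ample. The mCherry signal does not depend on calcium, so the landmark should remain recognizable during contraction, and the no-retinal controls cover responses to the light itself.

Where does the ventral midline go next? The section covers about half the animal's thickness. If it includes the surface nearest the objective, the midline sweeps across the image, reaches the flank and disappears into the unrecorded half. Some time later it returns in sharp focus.

Do you need anything from the half that went unseen? You would if the aim were to follow each muscle through contraction and relaxation, because the section may show only the inner or the outer side of the bend. For a period, it is enough to know when the same landmark returns to the same place. The midline does that once per revolution whichever side of the bend faces the objective. Even if the light made one view much more frequent, those recordings would still give periods, and they would describe the stimulus you set out to characterize.

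How many might still be lost? You are counting only recordings that already contain two sharp passages, so failures to roll and losses of focus have been dealt with. An odd clip might show a larva turning back, but you can lose four and still have twenty values.

You can expect essentially all of them to serve. Go ahead and stop at twenty-four, noting as you time each pair that the midline crosses in the same direction, and release the remaining time.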